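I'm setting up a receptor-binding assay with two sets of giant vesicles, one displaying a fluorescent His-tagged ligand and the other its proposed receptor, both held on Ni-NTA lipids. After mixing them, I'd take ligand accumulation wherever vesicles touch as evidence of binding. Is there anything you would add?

Image the ligand vesicles alone first, at working loading. Class I peptide-MHC and PD-L1 accumulate at contacts without any receptor, though many proteins don't. Divide contact intensity by the sum of both free-membrane intensities. A value above both a lipid dye and CD58-only vesicles means self-binding. If there is none, proceed. Otherwise, whatever is making the ligand stick, the next step is the same: mark the receptor vesicles separately and score only contacts with them. Use the batch if their enrichment clearly exceeds that with receptor-free partners.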